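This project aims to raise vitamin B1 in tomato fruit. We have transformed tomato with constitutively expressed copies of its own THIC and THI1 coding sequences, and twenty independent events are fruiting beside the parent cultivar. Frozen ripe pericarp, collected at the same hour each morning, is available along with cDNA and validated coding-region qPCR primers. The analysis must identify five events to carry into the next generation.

The natural first move is to shortlist events by total THIC and THI1 expression, but that could discard productive plants. In Arabidopsis seedlings carrying both transgenes, totals can look unchanged while free thiamin increases over tenfold. Native copies seem to be downregulated, including THI1, which lacks a riboswitch. The evidence is narrow and may not extend to fruit, so we will check directly.

1. For every event, we will assay each gene's total transcript, a transcribed region exclusive to its construct, and an untranslated region exclusive to the native copy. The parent must be negative for the construct assays.
2. Total and native signals will be scaled to the parent, and transgene signals to a weak, confirmed expresser, with no subtraction between scales.
3. The same pericarp will undergo LC–MS/MS for thiamin and its monophosphate and pyrophosphate. We will verify their molar sum against thiamin in a phosphatase-treated half of each extract.
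4. We will advance the transgene-expressing events with the most total B1, reporting free thiamin separately because it can rise without increasing the total.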